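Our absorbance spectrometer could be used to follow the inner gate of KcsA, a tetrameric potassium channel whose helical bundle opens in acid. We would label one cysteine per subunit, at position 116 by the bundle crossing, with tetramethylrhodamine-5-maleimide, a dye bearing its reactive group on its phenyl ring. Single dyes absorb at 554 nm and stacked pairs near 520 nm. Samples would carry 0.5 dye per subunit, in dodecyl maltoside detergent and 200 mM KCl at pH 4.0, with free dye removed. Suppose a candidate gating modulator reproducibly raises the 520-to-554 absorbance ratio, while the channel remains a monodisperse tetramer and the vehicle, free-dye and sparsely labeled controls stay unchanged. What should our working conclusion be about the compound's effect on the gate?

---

A higher 520-to-554 ratio suggests more stacked dye, and it is tempting to read that as the helices closing together. First, though, could the ratio rise without the gate moving? Aggregation would bring dyes on different channels together, but your sample remains a monodisperse tetramer. Absorbance by the compound, or a direct effect on individual dyes, should appear in the free-dye or sparsely labeled controls, and neither changes.

Partial labeling is no obstacle either. With half the sites randomly occupied, eleven of every sixteen tetramers carry at least two dyes, and adding compound cannot alter that. More stacking within channels is therefore the reasonable reading.

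What remains is whether more stacking means closer cysteines. Rhodamines pair through their flat xanthene rings, favoring an antiparallel arrangement with the bulky phenyl groups pointing away from each other. Your maleimide extends from that phenyl group, forming a fairly rigid arm that places each cysteine roughly a nanometer from the stack. Two opposed arms thus fit best between attachment points around 1.5 to 2 nanometers apart. Sites can be too close to stack well.

Near the closed bundle crossing, neighboring sites are only about a nanometer apart, with protein crowding the space between them. Opening spreads them toward two nanometers, closer to what a pair needs. These distances are rough, but they suggest that opening could increase stacking. At pH 4.0 the gate should already favor opening, which limits the room for an increase, although it can still occupy both partly and widely open states.

My working conclusion is that the compound favors a more open inner gate, which need not mean more conduction, since the filter can inactivate. I hold that direction with only moderate confidence, because the dye geometry could mislead either way. Compare the same labeled preparation at pH 7 and pH 4 without compound: a higher ratio in acid would support opening, while a lower one would reverse the assignment.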